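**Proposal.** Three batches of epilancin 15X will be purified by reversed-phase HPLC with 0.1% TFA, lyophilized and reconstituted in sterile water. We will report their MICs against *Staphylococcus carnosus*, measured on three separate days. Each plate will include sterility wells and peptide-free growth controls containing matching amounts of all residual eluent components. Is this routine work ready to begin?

**Review.** The familiar objection, that eluent residues could inhibit growth, is answered by your matched controls.

Those controls test the residues alone, however. A substance can do nothing in a blank and still change the performance of the compound that it accompanies, which no blank can reveal.

Trifluoroacetate behaves this way with epilancin 15X. It stays on the basic residues through lyophilization and markedly raises the MIC, by a mechanism not yet known. Your controls would look normal while all three batches understated the potency.

Please add a counterion exchange before starting. Dissolve each dried batch in 2 mM HCl, about 3 mL per mg, freeze it in liquid nitrogen, and lyophilize overnight. Give every batch the same number of rounds, and no fewer than three. Move the reconstitution in water to after the last round, and measure the concentrations at that point.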